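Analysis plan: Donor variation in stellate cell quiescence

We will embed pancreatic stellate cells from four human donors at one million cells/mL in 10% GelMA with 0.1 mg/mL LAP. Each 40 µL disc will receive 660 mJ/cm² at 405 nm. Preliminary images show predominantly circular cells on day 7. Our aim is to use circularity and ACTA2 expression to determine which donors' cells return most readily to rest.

Circularity will be interpreted only in cells confirmed alive by live/dead staining, because this seemingly mild cure can kill stellate cells and make sensitive donors appear quiescent.

To reduce that loss, cultures will receive 5 mM N-acetylcysteine for two hours at 37 °C directly before detachment. Three PBS washes will remove free antioxidant to preserve gelation. Each donor will also contribute untreated discs. We expect pretreatment to improve survival partially and permit networks within seven days. Rounding accompanied by extensive death will be classified as injury and excluded from quiescence rankings.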